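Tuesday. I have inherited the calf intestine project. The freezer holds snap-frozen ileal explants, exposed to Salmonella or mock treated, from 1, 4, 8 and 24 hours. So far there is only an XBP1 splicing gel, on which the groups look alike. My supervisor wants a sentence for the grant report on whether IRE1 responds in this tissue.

I can't call IRE1 inactive from that gel. Splicing also needs the ligase RTCB, which infection may deplete, while phosphorylated IRE1 can still signal to JNK.

I'll lyse with phosphatase inhibitors, starting with the 1-hour pieces, and divide phospho/total IRE1 by the same ratio in matched mock, using a knockdown-validated antibody. I'll blot RTCB and phospho/total JNK too. Reproducibly higher IRE1 phosphorylation gets scored as active, with splicing listed separately. Reports conflict, and calves may differ from HeLa cells, so I need to check. Until then, my sentence says "undetermined".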